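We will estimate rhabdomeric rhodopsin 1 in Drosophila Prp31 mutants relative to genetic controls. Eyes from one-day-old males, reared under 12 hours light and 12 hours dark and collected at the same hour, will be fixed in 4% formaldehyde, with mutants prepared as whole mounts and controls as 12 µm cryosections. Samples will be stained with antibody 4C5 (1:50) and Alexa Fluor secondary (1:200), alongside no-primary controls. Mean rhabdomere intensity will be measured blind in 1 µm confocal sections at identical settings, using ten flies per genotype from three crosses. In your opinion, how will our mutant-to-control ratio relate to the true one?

I'll begin by comparing the amount of antigen with the antibody supply. Roughly 30,000 microvilli with a thousand rhodopsins each give tens of millions of molecules per rhabdomere, a local concentration of a few hundred micromolar. Antibody at 1:50 is probably a few to tens of nanomolar, roughly ten thousand times lower or more. Each rhabdomere must therefore collect antibody from a huge volume relative to its own, and incoming molecules will be captured at the first surface they meet.

Access is also poor. An IgG is about 10 to 15 nm across, the fixed microvilli are only about 50 nm wide, and the C-terminal epitope for 4C5 lies inside them. A 12 µm cryosection cuts rhabdomeres open and leaves every point within about 12 µm of the solution. In a whole mount, antibody must cross intact tissue around rhabdomeres roughly 100 µm long. A severalfold longer path means tens of times slower diffusion, before allowing for binding. I would expect whole mounts to show rims or basal crescents with dim interiors, while sections stain much more fully. This could easily change mean intensity severalfold, enough to swamp a real difference, and it falls entirely on the mutants. Greater imaging depth would dim them further. Identical settings and no-primary controls cannot reveal or correct it.

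Light-dependent changes worry me much less, because age, lighting and collection time are matched, provided that eye pigmentation is matched too.

I expect your mutant-to-control ratio to fall below the true one, probably substantially. Normal rhodopsin could look depleted, and a real increase could be hidden or reversed, with no reliable correction factor. I would cryosection both genotypes, stain them together on the same slides and image at matched depths, then check total rhodopsin 1 on a head immunoblot.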